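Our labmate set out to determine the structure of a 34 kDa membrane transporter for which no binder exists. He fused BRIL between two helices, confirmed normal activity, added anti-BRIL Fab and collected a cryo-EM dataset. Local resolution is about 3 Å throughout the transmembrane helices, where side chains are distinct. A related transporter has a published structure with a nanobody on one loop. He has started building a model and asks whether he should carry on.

He should carry on. BRIL causes trouble when its junctions bend, so that alignment on the Fab washes out the target. In that situation, moving a relative's nanobody-binding loop onto the protein and enlarging the nanobody with NabFab can give a stiffer particle. His transporter's own helices already show side chains, however, which means the attachment is rigid enough. A new chimera would cost time without solving any problem. He can finish building, refine and validate as usual, and describe the fusion site as engineered.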